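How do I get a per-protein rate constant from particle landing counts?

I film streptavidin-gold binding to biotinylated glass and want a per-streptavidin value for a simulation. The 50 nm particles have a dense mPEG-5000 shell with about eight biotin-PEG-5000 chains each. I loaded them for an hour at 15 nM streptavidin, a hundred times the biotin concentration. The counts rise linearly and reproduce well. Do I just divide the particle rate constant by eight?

Both of your PEGs are 5000, which means the biotins are probably sunk within the shell. Loading can then proceed at only 10²–10³ M⁻¹s⁻¹. From f = 1 − exp(−kCt), your incubation would fill around 5% of sites or fewer. Most particles would have no streptavidin, and dividing by eight could make your simulation input twentyfold too small, or worse.

Measure the divisor, because that kinetic range rests on few systems. Above all, make a batch with mPEG-3000 around the same biotin-PEG-5000. Add it slowly to stirred streptavidin at 15, 150 and 1,500 nM, going higher if capture has not plateaued.

Wash the batches and film them at identical particle concentrations. Take initial slopes and subtract landings on blocked glass. If rates approach the diffusion-limited arrival rate, reduce the biotin on the glass.

Your original mean loading is m = N × (original slope/plateau slope), where N is at most eight, and exp(−m) is the unloaded fraction. Divide by m, or preferably use the saturated batch and divide by N. Either route assumes that each protein contributes equally to capture.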